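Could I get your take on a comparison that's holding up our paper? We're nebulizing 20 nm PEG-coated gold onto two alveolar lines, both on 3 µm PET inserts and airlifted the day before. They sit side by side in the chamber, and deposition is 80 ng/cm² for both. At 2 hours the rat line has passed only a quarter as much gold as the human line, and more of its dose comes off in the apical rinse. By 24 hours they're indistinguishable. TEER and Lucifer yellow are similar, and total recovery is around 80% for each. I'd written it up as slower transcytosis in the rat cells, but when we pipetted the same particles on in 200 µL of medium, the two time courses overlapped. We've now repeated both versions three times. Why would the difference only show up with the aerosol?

My best bet is deeper surface liquid on the rat cells. That would dilute the gold and lengthen its path, explaining the larger rinse fraction and later catch-up, whereas 200 µL swamps any depth difference.

This needs testing. At exposure time, pipette the liquid off about ten unrinsed spare inserts per line. Depth in µm is 10 × volume (µL) / area (cm²), plus what you nebulize. Below about 10 µm, use confocal imaging. Then equalize depths with medium before nebulizing, recheck TEER, and sample at 0.5, 1, 2, 4 and 24 hours to see whether the lag disappears.

If it remains, secretions may be trapping particles. Gently wash both lines before nebulizing, alongside unwashed inserts. If that closes the gap, see whether concentrated rat washings delay human cells at matched depth.

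Otherwise, add 200 µL immediately after nebulizing. A gap that disappears suggests hydration or medium proteins matter, while one that persists points to nebulization altering the particles, so pipette on collected aerosol. For now, call it delayed translocation after aerosol delivery.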